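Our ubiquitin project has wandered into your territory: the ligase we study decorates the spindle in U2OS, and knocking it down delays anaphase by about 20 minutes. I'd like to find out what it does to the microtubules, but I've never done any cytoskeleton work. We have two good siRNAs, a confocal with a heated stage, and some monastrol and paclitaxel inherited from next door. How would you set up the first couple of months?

I'd first find out which step of mitosis is slow, then measure the microtubules. A ligase could also delay anaphase through checkpoint silencing or cyclin B turnover.

1. In weeks 1 and 2, confirm that both siRNAs (10 to 20 nM, 48 hours) remove the spindle signal. Film H2B-mCherry cells every three minutes, about 50 per condition. Slow alignment suggests a spindle or attachment defect, while a long metaphase could also mean faulty checkpoint silencing.

2. In weeks 3 and 4, fix in methanol at minus 20°C and stain tubulin, pericentrin and centromeres to measure spindle length and alignment. Ten minutes on ice before fixing tests kinetochore fibre stability, and Mad1 staining reveals unattached kinetochores.

3. In weeks 5 and 6, measure growth with dim EB3-GFP, imaging one plane every one to two seconds for a minute. Two hours in 100 µM monastrol gives monopolar spindles that are easier to track. Check that the medium really is at 37°C, as growth is very temperature sensitive.

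4. In weeks 7 and 8, repeat the clearest result and begin rescue with siRNA-resistant wild-type and catalytically dead ligase. If growth was faster, try correcting the delay with 0.2 to 2 nM paclitaxel, preferably a fresh stock.

If the microtubules look normal throughout, turn to cyclin B1 degradation kinetics.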